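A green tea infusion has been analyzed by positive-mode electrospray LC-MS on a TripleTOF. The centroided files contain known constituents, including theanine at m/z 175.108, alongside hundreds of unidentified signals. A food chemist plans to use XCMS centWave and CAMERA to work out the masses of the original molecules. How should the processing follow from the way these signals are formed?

Most analysts would run the defaults and confirm theanine's peak. However, one ion cannot establish its own adduct type. Adding a sodium adduct at 197.090 fixes the mass: M = 175.108 − 1.007 = 197.090 − 22.989 = 174.101.

Electrospray divides signal unevenly, so such partners often miss centWave's default requirement of three scans reaching 100. Therefore, start with `prefilter = c(0, 0)`. Partners must also share a group, so avoid strict shape correlation. Because that cutoff is absolute and evidence across instruments is thin, compare both settings by whether known constituents retain their partners.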